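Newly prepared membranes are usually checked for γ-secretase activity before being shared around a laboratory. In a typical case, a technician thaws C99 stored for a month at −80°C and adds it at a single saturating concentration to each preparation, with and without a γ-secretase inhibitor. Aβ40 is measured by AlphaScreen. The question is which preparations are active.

Use the thawed substrate and compare each preparation with its inhibited control. Dilute the samples into the linear range, calibrate against standards containing equal C99, and accept membranes whose Aβ40 clearly exceeds the control across replicates. Freshly purified C99 matters when a titration is used to estimate Km, because stored material can distort readings at low substrate, where presumed aggregates weigh heavily against the little product formed. This check contains no such points. Every reaction is saturated, and frozen C99 generally retains high activity there, so a new purification is unnecessary.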